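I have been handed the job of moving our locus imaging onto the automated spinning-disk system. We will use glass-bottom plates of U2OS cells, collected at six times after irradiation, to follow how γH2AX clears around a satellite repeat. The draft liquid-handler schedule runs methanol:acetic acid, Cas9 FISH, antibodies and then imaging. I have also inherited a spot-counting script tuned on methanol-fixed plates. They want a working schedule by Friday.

The acid is scheduled ahead of a histone antibody. It will extract H2AX, and my late, lightly damaged wells could look fully repaired. A better camera cannot recover protein that has washed away.

Finished staining does survive acid, so I need to reorder the run. I will fix in prechilled methanol for 5 minutes at −20°C, wash, and block in 1% BSA. The primary goes on overnight at 4°C, followed by the fluorescent secondary for an hour at room temperature. Only then will I add fresh 1:1 methanol:acetic acid for 20 minutes at −20°C, wash three times in PBS and run FISH at 37°C. I am tempted to lock the antibodies down with formaldehyde, but that is unnecessary and would probably obstruct Cas9.

Counts should carry over, though contrast and measured overlap may drop. I will therefore retune the script on fully processed wells. Other labs have had mixed results, and our plates are unproven, so I will first compare post-FISH counts with methanol-only wells, paying most attention to the latest time.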